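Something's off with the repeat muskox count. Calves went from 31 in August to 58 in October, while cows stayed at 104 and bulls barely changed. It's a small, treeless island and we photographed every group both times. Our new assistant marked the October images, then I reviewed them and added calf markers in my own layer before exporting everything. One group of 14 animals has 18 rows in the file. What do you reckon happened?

Most likely the export combined both layers, so calves marked by you and your assistant were counted twice. Four extra rows in a group of 14 fits that, as does an increase confined to the class you added. Muskoxen calve in spring, so these aren't new births.

Open that group's image and toggle the layers. You should find four calves with two markers each. Then tally all October calf rows by layer. If the true number is still near 31, there should be about 27 duplicates.

Keep a copy of the original, reconcile the markers into one final layer with one per animal, and export only that. Don't simply delete your layer, since you may have caught calves the assistant missed. Removing identical rows won't work either, because your clicks will have slightly different coordinates. Where you relabelled an animal as a calf, remove its old marker too.

If the markers aren't doubled, check whether the 18 rows come from overlapping photographs of the same group. Failing that, recount the October calves on clean images, which is quick for a herd this size.

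Before reporting calf survival, confirm that rows equal animals for every group in both months.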